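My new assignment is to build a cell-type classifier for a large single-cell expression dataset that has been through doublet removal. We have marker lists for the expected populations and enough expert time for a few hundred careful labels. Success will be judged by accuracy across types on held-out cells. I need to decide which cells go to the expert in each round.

I should send the cells the model is least sure about. I will seed a random forest with 20 labeled cells chosen by marker expression across the expected types, then repeatedly get labels for the 10 with the highest prediction entropy and retrain. That combination consistently outperforms random picks.

Easing off to the 75th percentile is tempting as insurance against stray doublets, but it consistently does worse than random. Doublets have had their own filter. Unless a cell is independently confirmed as a doublet or debris, I will take it straight from the top.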